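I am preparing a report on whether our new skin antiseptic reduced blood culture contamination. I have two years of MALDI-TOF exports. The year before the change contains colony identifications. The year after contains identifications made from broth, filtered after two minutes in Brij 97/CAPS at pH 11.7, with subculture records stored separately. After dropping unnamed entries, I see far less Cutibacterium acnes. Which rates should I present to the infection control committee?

Rebuild both years from subculture identifications, restoring the unnamed entries. Then divide sets contaminated with C. acnes by all sets collected each year, using one contamination definition.

Your preparation alone could create this decline. The buffer reportedly ruptures C. acnes, thick wall notwithstanding, and often Neisseria meningitidis, so filtration loses them. Dropping unnamed entries would then credit that loss to the antiseptic.

Not every laboratory sees this. Before counting any species from direct results, seed it into blood-containing bottles and confirm that broth and colony identifications agree. Wall type cannot substitute for that test.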